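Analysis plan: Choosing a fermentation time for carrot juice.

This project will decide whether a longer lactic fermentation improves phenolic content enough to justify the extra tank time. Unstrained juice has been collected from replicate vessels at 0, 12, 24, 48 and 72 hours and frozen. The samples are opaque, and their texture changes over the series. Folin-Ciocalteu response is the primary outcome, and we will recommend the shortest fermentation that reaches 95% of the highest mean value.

The conventional preparation clarifies each extract before adding reagents, which can remove reactive material along with the pulp. Folin values may come out a fifth to a third lower, even after solvent sonication, and hard centrifugation is no remedy. Because the loss can change during fermentation, it could move the apparent optimum, and no fixed factor would repair it. We will therefore remove solids only after colour development.

1. We will sonicate one volume of mixed juice with four volumes of ethanol for 30 minutes.
2. Extracts will be resuspended whenever they are diluted or sampled, and the entire reaction will run on cloudy aliquots.
3. Reacted mixtures will pass through 0.22 μm Nylon 66 immediately before reading at 760 nm. Starts will be staggered to equalise reaction times, and gallic acid standards and reagent blanks will follow the same route.
4. Controls will include reacted standards read filtered and unfiltered to detect dye binding, filtered sample blanks lacking colour reagent, and two dilutions to confirm agreement.
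5. Gallic acid equivalents will be calculated as dilution factor × (blank-corrected absorbance − intercept) / slope, including the fivefold extraction dilution.
6. Since support for this approach is limited across juices and membranes, we will run both orders on split extracts from 0, 24 and 72 hours. The percentage shortfall is 100 × (1 − result clarified before / result clarified after). Close replicates, linear calibration and good soluble spike recovery cannot replace this check.
7. If the shortfall is negligible throughout, clarifying first will be acceptable. If workload forces it, every extract will receive a low-speed spin and filtration, and results will be labelled as the clarified fraction.
8. We will average across vessels and select the earliest time meeting the 95% criterion. The recommendation will note that Folin also detects ascorbate and other reductants, so a gain need not be wholly phenolic.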